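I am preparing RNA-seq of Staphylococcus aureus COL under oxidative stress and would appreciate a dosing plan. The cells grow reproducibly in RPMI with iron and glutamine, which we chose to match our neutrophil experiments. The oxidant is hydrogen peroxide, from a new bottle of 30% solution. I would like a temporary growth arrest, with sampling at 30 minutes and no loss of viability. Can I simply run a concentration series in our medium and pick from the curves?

Yes, titrate directly in RPMI. Medium choice becomes an obstacle with enzymatically generated hypothiocyanous acid, whose stocks are dilute. That oxidant stalls COL in LB at concentrations that do little in supplemented RPMI, despite RPMI's low thiol content, so a useful RPMI dose may be unattainable. You are using 30% hydrogen peroxide, which is nearly 10 M. You can raise the dose as far as you need with a tiny addition, and there is no reason to transfer another oxidant's medium ranking to yours.

1. Dilute the peroxide freshly in water. Check a suitable dilution at 240 nm in a 1 cm quartz cuvette, using molarity = A240 × dilution factor / 43.6.
2. Bring three independent RPMI cultures to the same exponential-phase density, such as an OD540 of 0.5. Keep both density and iron supplementation constant, because cellular catalase removes peroxide and iron affects its toxicity.
3. Distribute each culture among flasks and add a broad series, for example 0, 0.1, 0.3, 1, 3, and 10 mM. Every flask should receive the same total volume, with water making up the difference.
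4. Record OD for roughly four hours, looking for an arrest followed by a return to the control growth rate. Extend the series upward if nothing happens, or fill in between doses if the response is abrupt.
5. Take the lowest concentration that keeps growth clearly delayed beyond 30 minutes in all replicates.
6. Compare colony counts just before dosing with those at sampling, diluting into buffer containing catalase to end the exposure. A recovering curve can come from a surviving fraction, so step down if counts drop.
7. Confirm that a peroxide-responsive transcript, such as *katA* or *ahpC*, has risen relative to the water control.

Then collect treated and control RNA under exactly those conditions. Staying in RPMI keeps the results comparable with your neutrophil work.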